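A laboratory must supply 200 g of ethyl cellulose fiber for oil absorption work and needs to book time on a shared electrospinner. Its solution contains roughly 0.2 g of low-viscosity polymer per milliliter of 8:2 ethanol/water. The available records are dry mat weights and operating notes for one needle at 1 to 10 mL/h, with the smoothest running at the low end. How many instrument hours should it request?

The usual estimate extrapolates from 1 mL/h and gives about a thousand hours, but it wrongly treats the first instability as the upper limit on feed.

Each recorded weight comes from a mass balance. A feed rate Q, running for time t with polymer mass per solution volume c, delivers Qtc. If a fraction Y reaches the collector, the dry mass is m = YQtc. Therefore Y = m/(Qtc), and a target mass M takes T = M/(YQc).

Since Y cannot exceed one and the recipe fixes c, only Q offers a large saving. Past its troublesome middle range, this solution can jet steadily at 100–150 mL/h, with the cone drawn inside the needle. It then forms more uniform, unbeaded, porous microfibers, which make weaker mats but absorb oil better. Taking Q as 150 mL/h and Y as roughly 0.8 gives about eight hours.

That estimate depends on limited evidence. Before booking, run 30, 60, 100, and 150 mL/h in a fume hood with a grounded collector. Obtain Y from vacuum-dried ten-minute samples, and calculate T at the fastest reproducibly steady rate where microscopy shows separate fibers without beads.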